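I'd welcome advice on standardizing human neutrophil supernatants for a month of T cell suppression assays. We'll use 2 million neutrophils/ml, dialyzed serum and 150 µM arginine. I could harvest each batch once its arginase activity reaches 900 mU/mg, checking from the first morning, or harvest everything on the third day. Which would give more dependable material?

Take the fixed harvest. Your first option selects on a rate, whereas the biological effect depends on accumulated consumption. Batches with the same rate can be at very different stages, and if something faster opposes the enzyme, they can even act in opposite directions.

A young batch could meet your threshold while still holding ample arginine and a neutrophil-derived stimulant. Activity around 900 mU/mg is quite compatible with enhanced proliferation, so you might blame donors for differences created by your schedule.

It is the length of conditioning that sets the direction. The small stimulant is there within minutes and still wins at 24 hours, while arginine depletion prevails from about 48 to 72 hours. Collect at 72 hours, keep density constant, and measure residual arginine. Check the first batch by adding back 500 to 1,000 µM arginine, which should lift proliferation above control.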